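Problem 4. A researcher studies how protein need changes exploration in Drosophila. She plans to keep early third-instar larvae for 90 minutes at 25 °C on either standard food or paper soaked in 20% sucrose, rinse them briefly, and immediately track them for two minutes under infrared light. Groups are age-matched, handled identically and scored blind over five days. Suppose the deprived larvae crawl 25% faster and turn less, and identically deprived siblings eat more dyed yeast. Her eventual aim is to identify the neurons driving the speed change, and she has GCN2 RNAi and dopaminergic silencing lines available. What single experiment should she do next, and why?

Start with what the result establishes: larvae kept on sucrose paper subsequently crawl faster than larvae kept on food. Developmental stage is an unlikely explanation, because the groups are age-matched and early third instars are well short of wandering. Rinsing and transfer can arouse larvae during a two-minute recording, but both groups receive them, while blind scoring over five days makes observer bias or one unusual session unconvincing.

The harder question is whether missing protein causes the change. Twenty percent sucrose is roughly 0.6 molar, so it imposes a heavy sugar load and may draw water from the animals. Paper also denies them a soft substrate to burrow in, along with the salts, lipids and odours of food. Any of these could plausibly produce faster, straighter crawling immediately afterwards. The siblings' extra yeast intake is consistent with protein appetite, but a larva could be hungry for protein and moving quickly for a separate reason.

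Would the available lines settle this? Silencing dopaminergic neurons can alter locomotion and arousal generally, so losing the effect would not identify its trigger. GCN2 knockdown is closer to amino acid sensing, but a negative result could reflect weak knockdown, the wrong cells or another sensor. Starting with either risks a long search for neurons that actually respond to osmotic stress or removal from food.

She should therefore do an amino acid add-back experiment. Larvae spend the same 90 minutes on sucrose paper with or without a complete amino acid mixture, with standard food alongside as the reference, and are tracked as before. The one precaution is to match the two solutions for osmolarity and pH. If amino acids return speed towards the fed value, protein need is well supported and the neuronal work has a defined stimulus. If speed stays high, she should not yet attribute it to protein. Either outcome is plausible, which is good reason to be confident that this experiment belongs ahead of the crosses.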